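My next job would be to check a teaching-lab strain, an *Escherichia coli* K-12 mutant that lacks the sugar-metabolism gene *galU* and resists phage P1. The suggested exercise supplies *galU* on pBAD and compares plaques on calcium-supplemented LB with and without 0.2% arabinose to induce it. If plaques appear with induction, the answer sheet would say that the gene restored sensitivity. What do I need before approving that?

I need to see what arabinose does without the gene. In *Erwinia amylovora* CFBP1430 lacking *pgm*, another sugar-metabolism gene, 0.2% arabinose alone restores infection by some phages on LB. That isn't established for *E. coli galU*, but the same behavior would make our answer sheet misleading. I will titer P1 on the empty-vector mutant with and without arabinose, on the class's exact medium. If it stays resistant while the complemented strain becomes sensitive, I will approve the exercise. Otherwise I will credit only extra titer, and try a native promoter if there is none.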